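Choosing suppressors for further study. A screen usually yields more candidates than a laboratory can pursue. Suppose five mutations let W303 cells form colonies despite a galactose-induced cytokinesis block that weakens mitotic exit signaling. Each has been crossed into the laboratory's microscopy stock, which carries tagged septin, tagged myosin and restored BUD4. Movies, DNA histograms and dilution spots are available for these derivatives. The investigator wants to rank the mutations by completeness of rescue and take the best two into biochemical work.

The ranking must wait until each candidate has also been tested with W303's native bud4 truncation. Restoring the gene can hide rescue of division while sparing septin clearance and growth, as it does for hyperactive Tem1 under DMA2 overexpression. A strong candidate could therefore be discarded.

For each mutation, assemble control, block, suppressor and combined strains with both alleles, using matched markers. Avoid a BUD4 deletion, which can itself permit clearance. Obtain spots and DNA profiles for all eight, inducing 30 minutes before G1 release and continuing into the second cycle. Supplement the existing movies with the truncated blocked and suppressed strains.

After verifying the block in both backgrounds, give each candidate two rows, one per allele, and four columns: septin clearance, constriction, return of 1C and growth. Never fill a gap from the other row. Rank within each allele, then choose. A candidate that restores division in both rows tolerates full-length Bud4, while one that does so only with the truncation is a real but conditional suppressor. The effect is unexplained and documented for few genotypes, so test every candidate.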